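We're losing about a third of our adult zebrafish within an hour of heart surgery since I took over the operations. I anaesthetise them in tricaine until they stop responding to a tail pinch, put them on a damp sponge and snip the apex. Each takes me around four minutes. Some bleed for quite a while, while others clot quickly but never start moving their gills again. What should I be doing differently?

The fish that clot but never breathe are probably too deeply anaesthetised or out of water too long. Use fresh tricaine at about 160 mg/L, buffered to pH 7, anaesthetise singly and start as soon as the pinch response goes. Practise on dead fish until you take one to two minutes. Afterwards, immediately pipette clean system water over the gills until breathing is steady.

Prolonged bleeding suggests too large a cut or a nicked atrium. Expose the apex with gentle abdominal pressure, take only 15 to 20% without pulling, and hold a tissue lightly against it until it clots.

Log anaesthetic time, fragment size and bleeding to see which predicts deaths, and have your predecessor watch your next few before running another cohort. Around 90% survival is realistic.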